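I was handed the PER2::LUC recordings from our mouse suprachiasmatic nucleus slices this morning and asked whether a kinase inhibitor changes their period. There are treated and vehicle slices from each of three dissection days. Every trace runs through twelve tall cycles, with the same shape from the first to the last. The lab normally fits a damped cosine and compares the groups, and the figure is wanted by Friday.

These traces come from thousands of coupled neurons whose light output rises and falls together. If I had only a few shallow cycles, shifting shape could move peaks, troughs and crossings differently, even reversing the apparent drug effect, and I would test each alongside the fit. But I have twelve strong cycles of constant shape, so all those landmarks repeat at the same interval. The usual fit will do. I'll detrend, fit each slice, compare periods by permuting labels within dissection days, and report the difference with its confidence interval.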